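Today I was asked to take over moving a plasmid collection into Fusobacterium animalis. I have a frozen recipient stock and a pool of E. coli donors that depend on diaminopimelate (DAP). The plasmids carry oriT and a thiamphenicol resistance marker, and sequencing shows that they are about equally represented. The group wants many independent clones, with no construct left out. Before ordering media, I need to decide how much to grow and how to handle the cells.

Two decisions matter most to me: the number of recipients and their pretreatment.

Without treatment, I can expect just one transconjugant per 10 to 100 million recipients, so a small routine mating will miss constructs. For k constructs, I need about k × ln(20k) independent events for a 95% chance of recovering them all. Twenty would require about 120 events, or 1.2 to 12 billion recipients. I will add a margin for siblings and unevenness.

My instinct would be to heat-shock the recipient, but helpful stresses vary between organisms. Here, 42°C may achieve nothing, while brief ethanol exposure can lift efficiency about fourfold. Choosing heat could cost me three quarters of what is attainable.

My procedure will be as follows.

1. I grow the donor for about 9 hours. The recipient gets about 6 anaerobic hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione.
2. I spin both at 3,500 × g for 5 minutes and wash them in medium without antibiotics.
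3. I put only the recipient into 12% (vol/vol) ethanol for 15 minutes, then wash the ethanol away.
4. I combine the partners in 1 mL of supplemented broth and spin at 1,500 × g for 5 minutes.
5. I spot them on Columbia agar containing hemin, menadione and 300 µM DAP, and leave them anaerobically at 37°C for 18 to 20 hours.
6. I select anaerobically on 5 µg/mL thiamphenicol, omitting DAP to eliminate the donor, and genotype colonies to check coverage.

The ethanol dose rests on thin evidence from a single strain, its mechanism is unknown, and another heat regimen might work. Before spending the library, I will split several independent cultures between ethanol, heat and no treatment, taking viable counts before and after. I will record total transconjugants alongside frequency, because dead recipients can flatter the ratio. Poor survival will mean a milder exposure, and total yield will also settle my donor-to-recipient ratio.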